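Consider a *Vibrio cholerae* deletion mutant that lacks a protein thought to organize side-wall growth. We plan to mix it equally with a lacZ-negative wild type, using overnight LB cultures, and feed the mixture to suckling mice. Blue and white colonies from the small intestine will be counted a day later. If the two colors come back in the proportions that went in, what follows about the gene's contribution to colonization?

Each strain's output equals its input multiplied by the fraction surviving entry, s, and its subsequent net expansion, g. Dividing the output ratio of mutant to wild type by the input ratio cancels the doses and gives the competitive index:

CI = (s × g for mutant) / (s × g for wild type).

Nothing cancels the physiological state of the dosed cells, which can affect either term. The index therefore belongs to one inoculum phase. In infant mice, a *V. cholerae* shape mutant can score near 1 from stationary phase yet about 50-fold lower from exponential phase. An overnight index cannot tell us whether our side-wall mutant does likewise, so we need two indices.

Grow the strains separately in LB at 37°C. Dilute overnight cultures 1:1,000 and cultures at OD600 0.2 to 0.3 by 1:100. Mix 1:1 within each phase, measure both input ratios, and give separate groups 50 μl per mouse. At 24 hours, calculate geometric mean indices and compare the groups by Mann-Whitney U test. Conclude that the gene matters little only if both stay near 1.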